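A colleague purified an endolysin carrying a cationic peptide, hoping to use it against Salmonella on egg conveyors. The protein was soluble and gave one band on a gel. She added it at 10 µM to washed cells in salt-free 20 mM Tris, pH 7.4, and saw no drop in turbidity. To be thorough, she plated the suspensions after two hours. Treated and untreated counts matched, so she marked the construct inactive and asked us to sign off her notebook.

The entry should wait, because both readouts came from one buffer. A fusion can leave counts untouched in salt-free Tris at pH 7.4, yet kill by several logs in HEPES at that pH or in Tris at pH 8.0. Plating the same suspension cannot reveal this.

She should split washed cells, at about a million CFU/mL, among 20 mM Tris and 20 mM HEPES, each adjusted to pH 7.4 and 8.0 at 37°C. Each condition needs an enzyme tube and a control given an equal volume of storage buffer, with little salt carried over. She should neutralize and plate samples at 0, 1, 3, 6 and 12 hours, then calculate log10(control CFU/treated CFU) for each matched pair, ignoring conditions where controls die.

Evidence for such reversals is limited, so her own plates must decide. If a preset one-log reduction holds in three independent cultures, the construct is conditionally active and needs separate testing under conveyor conditions. If everything stays negative, she can drop it and list the conditions tried.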